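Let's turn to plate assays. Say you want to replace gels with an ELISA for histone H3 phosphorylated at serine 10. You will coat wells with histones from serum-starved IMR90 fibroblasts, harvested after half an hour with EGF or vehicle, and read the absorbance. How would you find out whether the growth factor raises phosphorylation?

Most people would reach for a standard H3S10ph antibody. But the detectable rise in these cells is on tails dimethylated at lysine 9, and at least one standard antibody, Active Motif 39253, can't bind those. Your plate could inherit that blind spot.

Labs report differing results, so check your extracts by Western first. Validate an H3K9me2S10ph antibody and your usual one on unmodified, K9me2, S10ph and doubly modified peptides. Then blot identical vehicle and EGF replicates with each. If only the dual mark rises, your usual probe misses the response. Develop the plate assay with both.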